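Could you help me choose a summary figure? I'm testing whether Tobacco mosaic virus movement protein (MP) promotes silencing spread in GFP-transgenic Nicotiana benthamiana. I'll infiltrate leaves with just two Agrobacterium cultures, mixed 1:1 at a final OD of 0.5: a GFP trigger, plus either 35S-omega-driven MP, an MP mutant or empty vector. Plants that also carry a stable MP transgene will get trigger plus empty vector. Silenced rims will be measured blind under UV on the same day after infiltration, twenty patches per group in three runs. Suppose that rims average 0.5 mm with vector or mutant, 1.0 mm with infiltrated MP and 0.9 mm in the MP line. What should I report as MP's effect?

Report that MP roughly doubled the width of the silenced rim, from 0.5 to 1.0 mm, an increase of 0.5 mm over empty vector. Alongside it, give the stable line's 0.9 mm (1.8-fold) and the mutant's lack of effect.

Infiltrated MP against empty vector is the best headline comparison because the plant background, trigger dose and total bacterial density are matched. A 35S-omega construct could make much more MP than the stable transgene, but if the wider rim depended on that excess, the MP line should have stayed near 0.5 mm. Instead it shows four fifths of the increase with no infiltrated MP, so transient overexpression does not explain the result. The mutant also argues against a nonspecific response to expressing another protein.

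Calculate the MP-minus-vector difference within each run and give the mean with a confidence interval across the three runs. A plot of individual patches with run means overlaid for all four groups will show the approximately twofold effect clearly.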